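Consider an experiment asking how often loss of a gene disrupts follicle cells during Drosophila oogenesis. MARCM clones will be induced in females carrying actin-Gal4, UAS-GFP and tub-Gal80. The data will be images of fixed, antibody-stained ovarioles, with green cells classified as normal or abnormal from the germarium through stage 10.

A quick tally of all green cells could underestimate penetrance by including cells that are not mutant.

**1. Which green cells should count?**

Stage each chamber, then score through stage 5 alongside control clones. Apparently leaky GFP appears from stage 6 in one set of these stocks. Its cause and its extent in other stocks remain open. Include later stages only where FLP-free controls, matched for Gal80 dose and all handling, stay dark while experimental flies show clones.

**2. How else can older chambers be studied?**

Identify clones by loss of ubiquitin-driven nuclear GFP or RFP. Since damage removes markers and some other proteins, tease ovarioles apart with needles and pipette only after fixing, with 1000 µl tips. Discard patches with condensed DNA and diffuse nuclear signals, and seek brighter twin spots outside polar and stalk cells.

**3. Do these precautions guarantee correct genotypes?**

No. Early stages are not proven entirely leak-free, marker loss is not demonstrably more accurate overall, and false clones often look healthy. Both approaches are nevertheless workable. Score green cells early, and require dark controls or screened marker-loss clones later.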